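Dear Colleague,

Swapping a serine for alanine is meant to reveal what phosphorylation does there. At one site in the enzyme phospholipase D1, it reportedly kills resting activity too, for unknown reasons. A dead enzyme answers no stimulus, so the phosphate looks more important than it is.

Phenylalanine is likewise used to keep a tyrosine unphosphorylated. In the tail of a bacterial kinase governing polysaccharide output, it can imitate phosphorylation instead, probably by breaking a contact between subunits. The mechanisms may differ, but both tools take away something their users meant to keep. That brings me to your plan.

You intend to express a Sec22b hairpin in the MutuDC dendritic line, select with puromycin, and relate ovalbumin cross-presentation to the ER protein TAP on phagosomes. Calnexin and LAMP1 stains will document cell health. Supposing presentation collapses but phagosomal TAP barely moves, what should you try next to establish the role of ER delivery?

Your hairpin, like those substitutions, is trusted to remove one thing. But a component used by several processes can bring them all down, and the one being watched gets the blame. You risk crediting a small delivery defect with a large effect. Unlike the alanine, your tool has no obvious gentler replacement, so look for the additional damage directly.

In marrow-derived dendritic cells, Sec22b shRNA can almost abolish the storage endosomes marked by IRAP and syntaxin 6, with ER and lysosome stains unchanged. Without IRAP, a peptide-trimming enzyme, phagosomes mature early and cross-presentation suffers even though ER proteins arrive. In your line this is only a suspicion. Before trying a stronger hairpin, stain both markers with Sec22b, collect unsaturated stacks of at least ten planes, and plot each against the Sec22b left in each cell. If both decline, test whether hairpin-resistant Sec22b restores the endosomes and presentation, and leave the contribution of ER delivery open.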